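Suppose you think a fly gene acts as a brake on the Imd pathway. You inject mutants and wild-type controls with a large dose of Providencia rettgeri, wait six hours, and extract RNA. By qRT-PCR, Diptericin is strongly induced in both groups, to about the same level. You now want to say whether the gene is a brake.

You cannot say yet, because Diptericins can miss a lost brake altogether under these conditions. Measure Attacin D relative to infected wild type, since it can reveal the excess. Here it answers to Imd alone, whereas a transcript that also receives Toll input can hide a brake specific to Relish-only transcription. Those inputs shift with the stimulus, so for each new challenge, seek induction that requires Relish but not spätzle. Experience differs from lab to lab, so verify that your chosen transcript overshoots in a pirk mutant.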